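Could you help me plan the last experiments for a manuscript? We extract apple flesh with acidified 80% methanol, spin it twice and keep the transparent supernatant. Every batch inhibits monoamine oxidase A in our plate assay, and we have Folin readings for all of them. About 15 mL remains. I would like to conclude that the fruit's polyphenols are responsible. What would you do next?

The natural first move is to correlate inhibition with Folin readings, but that cannot exclude something extracted alongside the phenolics. Apple thaumatin-like protein remains after spinning, and its isolated fraction inhibits your enzyme. Start instead with a Coomassie-stained reducing gel, loading 20–35 mg flesh equivalents and expecting a band around 33 kDa. Next, split protein from phenolics by native size exclusion, collecting well past one column volume. Verify removal on another gel and repeat the Folin readings. Finally, compare crude extract and both kinds of fraction against matching blanks, and base your claim on the protein-free pools.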